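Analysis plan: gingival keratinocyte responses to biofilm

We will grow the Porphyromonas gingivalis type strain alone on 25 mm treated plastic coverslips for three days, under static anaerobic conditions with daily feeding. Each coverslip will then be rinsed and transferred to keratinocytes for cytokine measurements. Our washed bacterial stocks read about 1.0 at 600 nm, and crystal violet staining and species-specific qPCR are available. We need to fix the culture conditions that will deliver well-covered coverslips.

The default starting A600 will be 0.01. Seeding at 0.1 to 0.3 helps a broth culture get going, but can reduce or prevent biofilm formation. Because that trend is an unquantified observation from one laboratory, we will verify it before using keratinocytes.

A 48-hour culture will be washed once in PBS and resuspended in brain heart infusion with hemin and menadione, pre-reduced for at least 48 hours. Stock volume equals 0.01 × final volume ÷ stock A600, giving 0.30 mL of our stock in 30 mL total. We will replace about three-quarters of the medium daily and rinse once, gently, in PBS at 72 hours.

Three independent cultures will each be seeded at 0.003, 0.01, 0.03, 0.1 and 0.3. The deciding outcome will be crystal violet retained after rinsing, minus a medium-only coverslip. qPCR will serve as a cross-check, since it includes dead cells and extracellular DNA.

If coverslips are bare in turbid wells, we will lower the inoculum before considering an increase. If they are bare in clear wells, we will check viability and anaerobiosis.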